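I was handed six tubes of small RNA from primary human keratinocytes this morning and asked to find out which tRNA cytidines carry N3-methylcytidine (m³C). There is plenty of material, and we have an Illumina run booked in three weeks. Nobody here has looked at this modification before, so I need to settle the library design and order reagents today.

I need an enzyme that passes m³C and leaves a wrong base. My instinct says sloppy HIV-1 RT, or RT-1306, but those reputations come from general fidelity and m¹A. Neither answers my question. ProtoScript II, though an M-MuLV derivative, tends to stall less at m³C than HIV-1 RT and mutate a little more than either, so I'll order it.

That edge is known for just one sequence context, and better HIV buffers might erase it. I'll spike in synthetic m³C RNA before 3′ adapter ligation to check stops and mismatches myself.

Two-thirds of the ligated RNA gets AlkB D135S for two hours at 25 °C, and the rest becomes untreated replicates. I'll use the supplied RT buffer, 1 mM dNTPs and 10 mM DTT, with an hour at 42 °C and 16 hours at 35 °C. Ligating the second adapter to cDNA will preserve truncations.

My starting cutoffs are 20 reads, 20% non-C calls and 50% signal loss after AlkB. Serine and threonine C32 should appear. Anything new stays a candidate until independently confirmed.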